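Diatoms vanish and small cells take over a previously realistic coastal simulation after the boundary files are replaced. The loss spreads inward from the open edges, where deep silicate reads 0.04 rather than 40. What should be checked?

Check the silicate units in the new boundary files first. A factor of 1,000 strongly suggests mol/m³ being read as mmol/m³, since 0.04 mol/m³ equals 40 mmol/m³. Incoming water would then starve diatoms of silicate and leave the nitrogen to small cells.

Compare old and new files at the same deep location, looking at the values as well as the units attribute. If the whole profile is 1,000 times too low, multiply by 1,000 in the preprocessing script and regenerate the files. If the file holds 40 but the model sees 0.04, look for a leftover conversion in the input configuration or a wrong NetCDF scale_factor. If the ratio varies with depth, check that the right variable was read and the vertical axis is not flipped, since 0.04 could be a depleted surface value.

Check nitrate, phosphate, iron, oxygen and the carbon tracers too, as they may share the error.

Rerun from a restart saved before the swap, because the interior silicate is now depleted. A short test should show deep boundary values near 40 and diatoms persisting at the edges. If they still decline, restore the old boundary variables one at a time to isolate the culprit. A range check in the preprocessing script will catch this next time.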